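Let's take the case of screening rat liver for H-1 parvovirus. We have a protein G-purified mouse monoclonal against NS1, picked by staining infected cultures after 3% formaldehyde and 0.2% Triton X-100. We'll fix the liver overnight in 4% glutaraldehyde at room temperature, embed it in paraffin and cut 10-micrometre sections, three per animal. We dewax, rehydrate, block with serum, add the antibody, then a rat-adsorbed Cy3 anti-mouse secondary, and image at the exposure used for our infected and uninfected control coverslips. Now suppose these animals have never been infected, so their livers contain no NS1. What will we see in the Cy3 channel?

With no NS1 present there can be no specific staining, so the question is what else in these sections emits in the Cy3 channel.

The main concern is the fixative. Glutaraldehyde reacts with tissue amines to form conjugated products that fluoresce broadly, including under the green excitation used for Cy3. Overnight fixation at 4% is a heavy treatment, liver is rich in protein, and a 10-micrometre section contains plenty of it. Dewaxing and serum blocking will not remove this fluorescence. To mislead you, it need only approach the signal from your infected coverslips, and here it could well match or exceed that. Those briefly processed, formaldehyde-fixed monolayers give you no measure of this background.

Antibody sticking is a smaller concern. Residual aldehydes can capture antibodies, although serum blocking reduces that, and the rat-adsorbed secondary should largely avoid endogenous IgG. Any contribution will probably be minor beside the fixative's fluorescence. Epitope masking cannot affect these NS1-free livers, but it matters for the screen, since an antibody selected on formaldehyde-fixed cells may fail after this much cross-linking.

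You should expect bright, widespread fluorescence across the sections from every animal, possibly saturating at your coverslip exposure. It will be strong in hepatocyte cytoplasm and red cells, unlike the mainly nuclear NS1 pattern, and could either be mistaken for infection or hide real positives. A dewaxed section given no antibodies should look much the same and also glow in the green channel.

I would switch to roughly 24 hours in neutral buffered formalin with validated antigen retrieval, or to lightly formaldehyde-fixed cryosections. Set exposures using identically processed uninfected liver and infected tissue or cell pellets. For existing blocks, sodium borohydride may reduce the glow, while chromogenic detection with peroxidase blocking avoids it, but either still needs a matched positive control to show that the epitope survived.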